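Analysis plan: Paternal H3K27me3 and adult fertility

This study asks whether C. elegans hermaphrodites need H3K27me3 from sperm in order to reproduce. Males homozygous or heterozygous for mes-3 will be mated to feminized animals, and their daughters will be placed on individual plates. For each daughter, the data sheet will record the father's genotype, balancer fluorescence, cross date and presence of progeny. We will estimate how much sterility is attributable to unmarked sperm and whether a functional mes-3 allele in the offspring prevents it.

Sterility counts of this kind arise from the sperm's chromatin acting within a particular maternal background. The phenotype reportedly appears only when mothers combine mes-3/+ with homozygous fem-2(ts). The feminizing allele is thus part of the sensitization, and a convenient replacement such as fog-2 risks a false negative that no statistical adjustment can repair.

1. Both parents will come from mes-3(bn35)/hT2-GFP; fem-2(b245ts), maintained at 15 °C.
2. One generation before mating, L4 hermaphrodites will go to 24 °C. Their GFP-positive daughters will qualify as mothers if they produce no self-progeny.
3. Fathers will develop at 15 °C. GFP-negative sons of heterozygous mothers will provide unmarked sperm, with no second homozygous generation needed. Heterozygous brothers will provide marked sperm.
4. Mating and all offspring development will take place at 15 °C. We will not assume that warmth strengthens the effect.
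5. Adult hermaphrodites will be scored in at least three independent experiments. Within each experiment and offspring genotype, the effect will be the sterile fraction from unmarked sperm minus the sterile fraction from marked sperm.
6. We will require high sterility from unmarked sperm and low sterility in controls before altering the design. We expect roughly nine in ten homozygotes and most heterozygotes to be affected, because a zygotic copy offers limited protection.
7. Any alternative design yielding fertile offspring will be repeated beside this cross before we consider zygotic compensation or call the mark dispensable. We will then vary the feminizing mutation and rearing temperature separately, with the mothers' temperature history held constant.

Every conclusion will specify maternal genotype and temperatures. The background requirement lacks comparative data and a known mechanism, and 15 °C is known to work without being proven necessary. Step 7 allows us to check both conditions. A positive result will apply to this sensitized background, and will not be extended to wild-type animals or other marks.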